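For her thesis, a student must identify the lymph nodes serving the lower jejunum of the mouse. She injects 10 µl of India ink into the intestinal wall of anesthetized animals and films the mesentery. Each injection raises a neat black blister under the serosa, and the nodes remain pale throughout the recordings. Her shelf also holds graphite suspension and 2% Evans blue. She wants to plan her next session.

**Question 1. What do the pale nodes tell her about this segment?**

They tell her very little. The blisters indicate that she placed the needle correctly and avoided the lumen. In the mouse intestinal subserosa, however, India ink forms a local deposit without visible drainage. Her result is most likely a false negative caused by the tracer, and further injection practice is unlikely to change it.

**Question 2. Which tracer should she use next, and why?**

She should obtain black Chinese calligraphy ink, for example AMI. It remains confined to the injection area yet reaches the draining node within seconds. Although both inks contain carbon, they cannot be swapped. Nothing on her shelf solves the problem. Graphite fails as India ink does, while 2% Evans blue, like Chicago blue, travels along the gut, lymphatics and nodes and makes the territory look too large. These are qualitative observations on one brand of each ink, so smaller dye doses or other formulations might behave differently.

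**Question 3. How should she perform and verify the mapping?**

She first tests the new ink, as supplied, in the ileum. It passes if the deposit stays tight and a lymphatic and node turn dark within a minute. If sound blisters produce no drainage, she changes the ink.

In another mouse, she brings the nodes into view and starts filming. She inserts a 29G needle horizontally into the lower jejunal wall, bevel up, delivers 10 µl and checks for the blister. She follows the black vessel and takes a photograph at one minute. With the four small-intestinal nodes numbered from proximal to distal, she expects the third and fourth.

Finally, she injects fluorescent antigen at that position in separate mice and runs flow cytometry 24 hours later. Labeled dendritic cells should appear only in the mapped nodes. She processes each separately, since pooling can weaken the signal roughly fourfold.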